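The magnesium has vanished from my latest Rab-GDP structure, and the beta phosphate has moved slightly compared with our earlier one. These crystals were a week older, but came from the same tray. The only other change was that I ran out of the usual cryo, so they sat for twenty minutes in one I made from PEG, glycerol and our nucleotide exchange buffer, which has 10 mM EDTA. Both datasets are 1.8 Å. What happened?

The EDTA in your cryo almost certainly stripped out the magnesium. Exchange buffer is designed to do exactly that, loosening the Rab's grip on GDP, and twenty minutes is ample for it to diffuse through a crystal. Magnesium coordinates the beta phosphate directly, so losing it also explains the shift. The extra week is unlikely to matter.

To confirm it, freeze another crystal from the same tray in mother liquor with your usual cryoprotectant, 5 to 10 mM magnesium chloride and no EDTA. A soak of 10 to 30 seconds is normally enough. The metal and the original phosphate position should both be there. If you only have treated crystals left, try back-soaking in EDTA-free cryo with 10 to 20 mM magnesium chloride and 1 mM GDP.

For the current dataset, inspect an omit map before leaving the site empty, since magnesium and water scatter similarly. Residual magnesium should have roughly octahedral contacts near 2.1 Å, whereas water sits around 2.7 Å from its partners. Check the GDP occupancy and switch regions too, as both can change when the metal goes.

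Keep the earlier structure as your magnesium-bound reference. The new one is still usable, provided you report it as EDTA-treated.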